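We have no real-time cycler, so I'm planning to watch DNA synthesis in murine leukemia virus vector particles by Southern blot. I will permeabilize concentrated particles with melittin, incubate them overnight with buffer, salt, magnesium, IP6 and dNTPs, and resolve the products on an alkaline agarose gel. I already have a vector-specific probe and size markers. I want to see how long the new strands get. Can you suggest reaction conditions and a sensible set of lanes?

Build the reaction around 6.7 mM ATP from a neutralized stock. Permeabilized cores need millimolar ribonucleotide however you detect their DNA. With your present ingredients, strands of around 1.5 kb will be scarce, and your blot would understate how far the enzyme can travel.

Alongside the ATP, use final concentrations of 3.3 mM MgCl₂, 75 mM NaCl, 25 mM Tris (pH 7.4), 6.25 µg/mL melittin and 40 µM IP6. Supply dATP at 52 µM, dCTP at 60 µM, dGTP at 46 µM and dTTP at 80 µM. Your probe will detect plasmid too, so pretreat the particles with DNase and inactivate it. Allow 10 hours at 37 °C, purify the DNA, and load equal particle equivalents.

Run the complete reaction beside four lanes that each lack one of ATP, IP6, melittin or dNTPs, and another containing AZT triphosphate. All five should be much weaker. The ATP comparison is especially useful, as support for this requirement comes from only one set of buffer conditions.

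You may swap ATP for 6.7 mM CTP. Don't rely on GTP, UTP or more IP6, which hold cores together but leave synthesis inefficient.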